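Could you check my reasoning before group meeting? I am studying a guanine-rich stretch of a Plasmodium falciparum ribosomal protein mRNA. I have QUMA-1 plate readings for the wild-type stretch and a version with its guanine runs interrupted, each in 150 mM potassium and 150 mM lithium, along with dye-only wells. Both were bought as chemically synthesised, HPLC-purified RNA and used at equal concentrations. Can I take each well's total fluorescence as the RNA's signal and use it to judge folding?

Yes, you can, once the blank is subtracted. Total QUMA-1 fluorescence becomes misleading in fixed parasites, where much of the staining appears to come from nuclear DNA and digestions are needed to identify the RNA share. Your material was made by chemical synthesis, so neither a genome nor a DNA template ever entered the wells. Nuclease controls are unnecessary.

Subtract the dye-only reading for the matching salt from every sample, and average your replicates. Then compare potassium with lithium for each RNA, and compare wild type with mutant in each salt. Potassium supports quadruplex folding far better than lithium does, so a folding motif should be brightest as the wild type in potassium, and interrupting the guanine runs should remove most of that advantage. Similar readings in all four conditions would give you no evidence for a quadruplex that depends on this motif.

At the meeting, present the outcome as a test of the sequence's capacity to fold. How much of it folds inside a living parasite remains a separate question.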